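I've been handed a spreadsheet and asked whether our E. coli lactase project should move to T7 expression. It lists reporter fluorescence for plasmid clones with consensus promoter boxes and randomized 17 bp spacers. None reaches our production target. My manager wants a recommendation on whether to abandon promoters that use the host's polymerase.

That decision assumes I'm seeing the real ceiling, but I only have clones that grew. Most variants could have died, leaving ones whose motifs curb transcription. Turning down translation wouldn't rule that out. I'll repeat the assembly in replicate beside shortened-spacer and box-free libraries, keeping DNA and cells equal, divide our colony yield by theirs, and compare a few dozen sequences apiece. The effect is established in only one setup, so I need my own check. If everything matches, I can use the spreadsheet normally. If yield drops and motifs pile up, I'll explain that stronger promoters may exist that this construct cannot carry.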